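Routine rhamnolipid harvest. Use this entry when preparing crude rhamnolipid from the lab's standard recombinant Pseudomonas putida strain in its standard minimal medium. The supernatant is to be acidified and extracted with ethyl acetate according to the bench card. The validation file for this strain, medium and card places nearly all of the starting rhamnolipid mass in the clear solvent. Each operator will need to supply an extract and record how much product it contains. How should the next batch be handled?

Acidic P. putida supernatant extracted with a fifth of its volume of ethyl acetate can lose a third to three quarters of its rhamnolipid despite well-depleted water. Our validation rests on the mass in the clear solvent itself, for this same kind of supernatant, so that loss is already ruled out for this procedure.

1. Confirm that the batch uses the standard strain and medium, since those are what the validation covers.
2. Spin out the cells and acidify to the pH on the card. A pH that already recovers nearly everything needs no adjustment.
3. Add solvent, mix and centrifuge as the card directs, so that the validated recovery applies.
4. Collect the clear solvent and note its volume, because a concentration alone does not give the amount harvested.
5. Assay the extract by HPLC and record concentration times volume, which is the mass you are supplying.

No pH comparison or additional extraction is called for. Process the batch by the existing card and release the extract as usual.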